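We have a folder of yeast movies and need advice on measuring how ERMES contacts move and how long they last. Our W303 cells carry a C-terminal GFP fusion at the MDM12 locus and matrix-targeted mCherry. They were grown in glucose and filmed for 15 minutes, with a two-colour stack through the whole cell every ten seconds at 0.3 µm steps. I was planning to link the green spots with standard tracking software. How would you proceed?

Your plan is sound. The reporter that would make me hesitate is C-terminally tagged Mmm1, an ER-anchored protein that clusters apart from mitochondria and its partners in about one cell in four. With that fusion, even a persistent track might not be a contact. You have labelled Mdm12 and recorded mitochondria alongside it, so that concern does not apply, and you need no additional strain.

1. Correct stage drift and align the channels, so that instrument movement does not enter your speeds.
2. Locate the spots in three dimensions at each time point, then link them between frames. Inspect several cells by eye for links that jump between neighbours.
3. Play the tracks over the mCherry channel as routine quality control. Spots should travel with mitochondria throughout, often along the edge of the matrix signal.
4. Calculate speed as path length divided by elapsed time, and state the frame interval. A few tenths of a micrometre per minute is plausible. Evidence for that range is limited, so compare your own independent cultures as well.
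5. Accept a newly appearing focus only if it lasts for one minute, which means seven consecutive frames at your interval.
6. Score fusion or fission only when the states before and after the event each last for one minute. Confirm the event within one plane, because spots at different depths can seem to merge in a projection.
7. Examine apparent disappearances for bleaching or failed detection. Expect foci generally to outlast your recording, and report the duration of any track that reaches the first or last frame as a lower bound on lifetime.

Finally, summarize speeds and event frequencies by cell and by culture. You can present these as the dynamics of ERMES foci, bearing in mind that contacts held by other tethers are invisible in these movies.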